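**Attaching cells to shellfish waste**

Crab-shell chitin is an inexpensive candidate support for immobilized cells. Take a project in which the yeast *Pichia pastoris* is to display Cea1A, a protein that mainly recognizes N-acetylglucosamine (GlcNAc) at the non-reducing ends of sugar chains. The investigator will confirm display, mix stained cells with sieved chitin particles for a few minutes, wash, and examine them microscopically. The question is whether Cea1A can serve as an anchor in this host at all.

Bare particles would not be enough to reject the anchor. Baker's yeast displaying Cea1A fail to adhere specifically to untreated New England Biolabs chitin beads in a short assay, although they bind efficiently once the beads are partially digested with chitinase. Whether *Pichia* and crab-shell particles behave alike is an open question. If they do, testing only untreated material would discard a working protein, so the experiment should include both forms.

1. Reserve a portion of the particles. Treat the remainder with mixed endo- and exochitinases from *Trichoderma viride*. Reasonable exploratory conditions are 0.1–1 mg/mL enzyme at pH 6 and 25 °C for 15, 60 and 240 minutes.
2. Wash the particles to remove dissolved sugars, which could compete with the solid.
3. Suspend fluorescently stained displaying and non-displaying cells separately in SC-4 yeast medium with 10 mM CaCl₂. Combine each suspension 3:1 with each particle preparation.
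4. Dilute 200 µL of the mixture with 1 mL of that medium, invert, and incubate for two minutes. Invert once more, let it settle for ten seconds, and discard the supernatant. Perform this wash twice in all. These timings come from the bead assay, so allow longer if the particles sink slowly.
5. Record free and attached cells in ten microscope fields, and compare attached cells per particle among particles of similar size. Keep aggregates separate, since Cea1A makes baker's yeast clump.

Read the non-displaying controls first, and reduce background if they bind. When neither form of chitin gives specific attachment, vary the digestion and examine display, calcium and binding to a defined GlcNAc ligand before recording a negative. When untreated particles already bind displaying cells specifically, omit the enzyme from later work. When only digested particles do, confirm sugar specificity by competition with free GlcNAc and adopt them as the support.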